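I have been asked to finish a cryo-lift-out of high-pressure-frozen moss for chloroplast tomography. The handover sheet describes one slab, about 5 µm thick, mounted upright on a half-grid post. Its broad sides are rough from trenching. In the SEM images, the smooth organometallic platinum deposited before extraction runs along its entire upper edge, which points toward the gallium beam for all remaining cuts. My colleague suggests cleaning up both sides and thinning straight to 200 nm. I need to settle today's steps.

My first question is where the beam enters. Trouble arises with freshly sliced serial sections because their tops are bare. Polishing through such a top probably grooves the leading face, so the later coating has gaps and the lamella develops curtains. Those sections call for a cap, a polish, and then a face coating.

This slab is different. It has kept its original coated surface, and every remaining cut enters through that smooth platinum. The rough sides lie along the beam and will be milled away. I have no bare entry surface to protect, so I will follow my colleague's plan without adding a deposition.

I will clean both sides and reach 2 µm at 1 nA, then step down through 0.5, 0.3, and 0.1 nA to about 500 nm. I will finish at 50 pA with a slight overtilt, watching that the platinum lasts.

Labs have had mixed results with these coating strategies, so I will check the finished lamella by cryo-TEM for an intact platinum edge and even thickness.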